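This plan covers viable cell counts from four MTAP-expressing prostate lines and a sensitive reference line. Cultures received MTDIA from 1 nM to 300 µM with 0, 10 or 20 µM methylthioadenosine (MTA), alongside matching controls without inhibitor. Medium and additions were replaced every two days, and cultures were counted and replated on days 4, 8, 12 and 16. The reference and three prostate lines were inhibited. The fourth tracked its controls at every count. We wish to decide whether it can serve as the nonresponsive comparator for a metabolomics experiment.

We will use standard dose-response analysis and accept a flat curve as evidence of nonresponse under the tested conditions.

That reading would be unsafe if treatment had ended at around six days or if MTA had been omitted. Slow responders can appear unaffected while a reference line is already inhibited, yet reach nanomolar IC50s by day 12, possibly after compensating by raising MTAP. Our cultures were treated for 16 days with regularly renewed MTA, and the candidate showed no late decline. Short exposure therefore does not explain its result, and no extension is planned.

The analysis will proceed as follows.

1. We will confirm from the counts that control cultures grew during every interval.
2. We will correct each total for discarded cells by dividing it by the product of the fractions carried forward at earlier replatings.
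3. We will divide each corrected total by that of the inhibitor-free control for the same line, day and MTA concentration.
4. We will plot these ratios against log dose and estimate the absolute IC50 where the fitted curve crosses 0.5. Curves that do not cross will be reported as having an IC50 above 300 µM, without extrapolation.
5. We will tabulate every estimate with its duration, MTA concentration and variation among replicates. Day 16 with 20 µM MTA will be the primary condition, and the day-12 value will appear beside it to show stability. Inconsistent readings will be repeated.

Once these routine calculations are complete, the fourth line will be designated the nonresponsive comparator on the strength of its flat curves over the full course. The metabolomics experiment will then go ahead with the same medium and MTA supplementation. The designation will apply to these culture conditions and will make no claim about how the line responds in animals.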